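A sheet of colon cells on a standard porous membrane looks healthy with air above it. Remove the oxygen, add bacteria, and it falls apart. A collagen film on a larger-pored membrane prevents this, but you'd never appreciate that support in air.

Two-week-old mouse pups on perfectly clean bedding often freeze instead of approaching their anaesthetised mother, probably because nothing underfoot smells familiar. Mix in home bedding and they move. Both simplified tests omit the circumstance that lets a difference show.

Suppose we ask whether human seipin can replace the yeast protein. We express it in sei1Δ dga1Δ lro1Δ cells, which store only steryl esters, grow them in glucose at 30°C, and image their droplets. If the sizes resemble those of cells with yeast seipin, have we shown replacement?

We haven't, because agreement under undemanding conditions says little. Seipin corresponds to the cells' support, and 30°C growth to the air or the clean floor. Droplets are then so sparse and small that cells without any seipin look nearly normal, so a useless protein could seem to rescue.

The pups needed a cue, whereas these yeast probably need more lipid to package. Grow them at 37°C for 24 hours, which raises steryl ester content and droplet number. Cells lacking seipin then accumulate both tiny and supersized droplets. Include an empty-vector control, compare full size distributions, and claim replacement only if that control is clearly abnormal and the human protein corrects it.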